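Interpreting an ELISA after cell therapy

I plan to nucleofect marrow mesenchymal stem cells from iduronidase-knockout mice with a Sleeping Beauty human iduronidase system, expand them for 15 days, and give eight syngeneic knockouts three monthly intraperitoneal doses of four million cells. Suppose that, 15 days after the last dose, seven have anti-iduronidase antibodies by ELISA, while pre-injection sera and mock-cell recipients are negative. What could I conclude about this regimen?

You could conclude that this regimen provokes antibodies against human iduronidase in most recipients, and that delivering the enzyme from mesenchymal stem cells does not reliably prevent that response.

The negative pre-injection sera show that the antibodies arose after treatment. The negative mock-cell recipients tie them to the iduronidase-expressing cells and argue against a response to the injections or to culture components such as bovine serum proteins, which both groups would receive. The result also makes biological sense. Knockout mice have no iduronidase of their own to establish tolerance, the human protein is foreign even when syngeneic cells make it, and three monthly doses amount to priming followed by two boosts. Sampling 15 days after the last dose is well timed to detect IgG.

Seven of eight is convincing evidence of a common response, although it gives only a rough estimate of its frequency. The ELISA measures binding, so to learn whether these antibodies reduce the benefit, you would test the sera for inhibition of enzyme activity or cellular uptake.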